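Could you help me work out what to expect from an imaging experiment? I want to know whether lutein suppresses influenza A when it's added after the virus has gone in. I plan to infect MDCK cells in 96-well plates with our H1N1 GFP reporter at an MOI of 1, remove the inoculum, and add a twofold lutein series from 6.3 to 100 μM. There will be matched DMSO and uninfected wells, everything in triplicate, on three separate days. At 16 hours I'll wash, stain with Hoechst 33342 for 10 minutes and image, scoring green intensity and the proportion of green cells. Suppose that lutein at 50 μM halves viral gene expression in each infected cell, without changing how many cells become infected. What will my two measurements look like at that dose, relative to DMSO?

Your two measurements follow different things. Green intensity tracks how much reporter the infected cells have made, while the proportion of green cells tracks how many have crossed your threshold for being called positive.

At an MOI of 1, Poisson statistics predict that about 63% of cells are infected by the inoculum. Your actual figure will depend on how the stock was titred and whether any second round occurs, but under your supposition it is the same with lutein and DMSO. Each of those cells makes half as much GFP, so the signal above the uninfected background halves, whether you average over infected cells or the whole population.

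By 16 hours, infected MDCK cells with a good reporter are normally well above background, so a twofold drop should leave most of them clearly positive. Set one threshold from the uninfected wells and apply it throughout. Only cells already within twofold of that threshold will slip below it.

Could lutein dim the cells by damaging them? To change this prediction, it would have to kill cells or depress protein synthesis substantially, on top of the effect you have specified. Lutein is generally well tolerated by cultured cells, the exposure is short, and the solvent is matched, so I see little reason to expect that at 50 μM. Your Hoechst images will also show any appreciable cell loss or nuclear condensation in the same wells.

At 50 μM, then, expect background-subtracted green intensity to be about 50% of the DMSO value, with the proportion of green cells unchanged or only slightly lower. The fields will show about as many green cells, each roughly half as bright.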